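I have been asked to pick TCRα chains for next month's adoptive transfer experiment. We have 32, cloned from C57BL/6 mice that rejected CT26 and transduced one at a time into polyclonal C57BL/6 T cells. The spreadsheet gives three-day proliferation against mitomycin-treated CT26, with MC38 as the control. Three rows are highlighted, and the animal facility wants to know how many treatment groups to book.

The number of groups depends on how many chains confer killing, and this sheet only tells me which drive growth. T cells can kill a tumor without measurably dividing in response to it, perhaps because it offers little costimulation. Booking three groups could leave out about half of our killers.

I need a second stimulator carrying CT26's H-2d haplotype, so I'll run all 32 against mitomycin-treated BALB/c splenocytes, with C57BL/6 splenocytes as background. That means 300,000 stimulators and 100,000 responders per well, in triplicate for 72 hours, alongside fresh tumor plates, followed by an independent repeat.

A pass on either stimulator earns a place on my shortlist, provided it significantly exceeds the chain's own backgrounds and the untransduced and vector-only responses. Then I'll give those T cells untreated fluorescent targets at 2:1 for 24 hours and stain with propidium iodide. Chains that outkill control cells and spare MC38 get a group.

My estimate of the loss rests on little evidence, so I'll also test some double negatives for killing. The booking can wait until then.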